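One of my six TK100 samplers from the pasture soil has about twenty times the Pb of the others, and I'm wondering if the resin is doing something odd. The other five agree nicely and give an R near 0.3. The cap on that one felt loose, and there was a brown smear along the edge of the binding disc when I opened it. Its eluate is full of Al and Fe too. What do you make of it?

Soil almost certainly got past the loose cap and onto the binding disc. The acid then leached Pb from the particles, along with the Al and Fe. With the brown smear and five other samplers agreeing, there's no reason to blame the resin for the outlier.

Exclude that sampler from both the concentration and any isotope results, record the failed seal as the reason, and report R near 0.3 from the other five. You don't need to repeat it. Call that R an upper bound unless you've checked it against Chelex, since TK100 releases protons that can free some sorbed Pb.

Next time, check that each cap is fully seated and the membrane lies flat. Rinse off all soil with ultrapure water before opening, and lift the disc out with clean tweezers. Keep Al and Fe in the analysis, as they'll flag smaller leaks that you can't see.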